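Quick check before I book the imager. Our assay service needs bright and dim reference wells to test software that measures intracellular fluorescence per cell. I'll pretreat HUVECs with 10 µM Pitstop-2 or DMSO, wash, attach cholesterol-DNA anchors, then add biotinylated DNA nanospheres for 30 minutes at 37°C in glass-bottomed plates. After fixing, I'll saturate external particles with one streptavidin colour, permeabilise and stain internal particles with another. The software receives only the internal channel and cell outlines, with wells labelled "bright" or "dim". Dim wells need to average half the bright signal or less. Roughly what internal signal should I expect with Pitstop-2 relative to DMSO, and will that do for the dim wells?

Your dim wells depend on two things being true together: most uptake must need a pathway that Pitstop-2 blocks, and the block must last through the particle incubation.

Your software receives only the internal channel and cell outlines, however, which makes those conditions stricter than you need. Does it matter how the drug lowers the signal? Fewer particles attaching would serve just as well as fewer entering, since you are making no claim about a pathway. Saturating external biotin first means that either appears as a real fall in internal fluorescence.

Whether the fall is large enough after a wash, and with cholesterol tethers, cannot be settled from the mechanism. The answer comes from what has been measured experimentally: in endothelial cells, this pretreatment tends to remove about four fifths or more of the internal signal over a half-hour incubation, with anchors added after washout. Surface binding usually drops as well, for reasons that remain unclear. The evidence is not broad, but you could have twice the expected signal and still meet your limit.

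Expect about 10–20% of DMSO, which should comfortably do for dim wells. Book the imager and keep your protocol, checking the first plate's mean internal intensities against the small risk of a weaker response.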